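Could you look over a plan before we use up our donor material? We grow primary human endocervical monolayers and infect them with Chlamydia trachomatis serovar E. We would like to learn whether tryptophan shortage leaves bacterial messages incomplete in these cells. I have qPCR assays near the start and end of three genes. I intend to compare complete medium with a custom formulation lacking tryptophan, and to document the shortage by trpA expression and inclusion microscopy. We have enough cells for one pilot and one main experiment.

Spend the pilot finding a treatment that demonstrably causes polarity, meaning loss of downstream RNA. Medium withdrawal can induce trpRBA about 100-fold and produce persistent forms while leaving ytgCR unpolarized, so your planned checks cannot validate a negative. That distinction rests on limited serovar L2 evidence and needs checking in your system.

1. Compare complete medium, tryptophan-free medium with vehicle, and tryptophan-free medium with indolmycin, which blocks tryptophanyl-tRNA charging. Start from the HeLa conditions of 120 µM at 8 to 28 hours after infection.
2. Titrate interferon-gamma as independent confirmation, watching monolayer health.
3. Choose the shortest exposure that lowers ytgD:ytgA relative to complete medium. This is your positive control, so repeat it in the main experiment.
4. Make sure your amplicons flank the tryptophan codons and amplify at 95–105% efficiency. Compare 2^(Ct5′ − Ct3′) between arms, including similarly spaced amplicons in tryptophan-free groEL_1.

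Retain indolmycin whichever treatment looks best, because polarity across an operon does not guarantee it within a gene. If ytgD:ytgA never falls, unchanged target ratios remain inconclusive.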